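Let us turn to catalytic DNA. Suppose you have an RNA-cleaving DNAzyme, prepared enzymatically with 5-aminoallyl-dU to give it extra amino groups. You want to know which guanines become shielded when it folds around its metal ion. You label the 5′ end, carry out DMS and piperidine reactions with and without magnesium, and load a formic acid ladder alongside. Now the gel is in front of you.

Normally you would call every DMS band a guanine, and here that would misnumber your catalytic core. Aminoallyl-dU pairs like thymine, yet it gives a band in both of these reactions. So pencil in every modified position first. Read your ladder as A, G and aminoallyl-dU, and your DMS lanes as G and aminoallyl-dU. Only then compare intensities, and only at guanines. We have little evidence on this cleavage and no established mechanism, so check it yourself by making the strand with thymine and looking for the bands that vanish.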